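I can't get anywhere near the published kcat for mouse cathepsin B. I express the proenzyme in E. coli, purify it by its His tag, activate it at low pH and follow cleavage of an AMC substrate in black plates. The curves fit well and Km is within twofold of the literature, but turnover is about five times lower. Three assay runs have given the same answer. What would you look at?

I'd suspect the active enzyme concentration. A reasonable Km with low kcat is just what you'd see if only a fifth of the protein were folded and activated.

1. Titrate the activated enzyme with E-64, preincubating for 30 minutes, and recalculate kcat per active site. If it matches, you're done.
2. If the active fraction is low, follow activation on a gel. Remaining proenzyme calls for longer activation, while fully processed but inactive protein suggests misfolding or oxidation.
3. Preincubate with fresh 5 mM DTT and 1 mM EDTA to reduce the catalytic cysteine.
4. Check your free AMC calibration in the same plates and buffer, with substrate present and identical gain.

Should the gap survive, match the published substrate, pH and assay temperature, since 25 versus 37 °C could explain about twofold. Failing that, try another expression temperature, judging by specific activity rather than yield, as temperature and codon usage may affect how well a disulphide-rich protease folds in E. coli.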